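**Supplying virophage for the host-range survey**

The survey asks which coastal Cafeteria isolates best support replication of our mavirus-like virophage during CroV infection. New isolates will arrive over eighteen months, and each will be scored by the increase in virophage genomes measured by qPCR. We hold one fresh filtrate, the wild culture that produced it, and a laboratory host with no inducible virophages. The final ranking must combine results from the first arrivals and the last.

A fair ranking needs the same infectious virophage throughout, so we bank it integrated in cloned cells. Frozen filtrate reportedly loses its infectivity, which would make good hosts look resistant. Reinducing the wild culture can change the variant mixture.

1. Hold the filtrate at 4 °C for no more than two weeks. Pass it through 0.22 µm filters twice, because some CroV escapes a single pass.
2. Inoculate the laboratory host at several doses. Add no CroV, which would kill the future carriers.
3. Allow a week for integration, moving 1 ml into 20 ml of medium on alternate days to sustain growth.
4. Wash the cells and assay polymerase B, since inactive remnants also contain integrase. Calculate copies per genome as 2^(−ΔΔCt) against a host gene and a one-copy calibrator, or use standard curves.
5. Select a culture at 0.1–0.3, where most carriers should have one copy.
6. Distribute 0.3 cells per 200 µl well and screen after a week. Set up several plates, because each gives few positives.
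7. Freeze carrier clones and unmodified host by a validated cell protocol. These vials are the master stock. Refrigerate CroV and renew it every few months.
8. When isolates arrive, expand the chosen clone to 7 × 10⁵ cells/ml. Reactivate the virophage with CroV at a multiplicity of infection (MOI) of 0.01–0.1.
9. At 90% mortality or more, filter twice and count DNase-resistant genomes, allowing for a five- to tenfold overestimate of infectious particles.
10. Because induction yields little, amplify once in unmodified host, with CroV at MOI 0.1 and virophage at 0.01 or less. Higher doses can suppress the CroV it needs. Harvest likewise, refrigerate, and use within two weeks, which is a convention rather than a measured lifetime.
11. Before surveying, recover a trial vial, inducing replicates because reactivation is erratic. Use CroV-infected unmodified host as the negative control, confirm CroV dependence, and sequence to identify the captured variant.

Neither freezing damage nor recovery after years is well documented, so test a thawed filtrate sample and recheck the bank periodically.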